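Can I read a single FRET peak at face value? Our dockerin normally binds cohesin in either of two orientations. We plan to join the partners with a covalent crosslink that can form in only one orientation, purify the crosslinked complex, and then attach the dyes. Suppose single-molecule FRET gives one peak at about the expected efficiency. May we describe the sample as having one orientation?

Best answer: Yes. A lone peak can mislead when the partners are free to choose their orientation with a label already attached. In one Ruminococcus champanellensis dockerin mutant, for example, the acceptor label disfavors an orientation that remains the majority in dye-free pulling.

Your complex will be locked and purified before it meets a dye, so labeling has no balance of orientations to shift. You don't need a dye-free comparison. Select the molecules with an active donor and acceptor, fit the peak as usual, and report one orientation.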